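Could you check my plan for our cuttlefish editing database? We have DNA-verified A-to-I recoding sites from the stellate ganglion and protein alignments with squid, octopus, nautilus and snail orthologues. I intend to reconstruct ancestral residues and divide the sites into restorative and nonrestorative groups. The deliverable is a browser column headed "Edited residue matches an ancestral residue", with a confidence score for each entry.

Your plan fits the job. Sorting by ancestry causes trouble when the groups are used to decide whether editing is beneficial. A restored residue was once tolerated, which both compensation and adaptation predict. That question requires keeping all sites, bounding how many would prefer G if editability had no value, and looking for the implied substitutions. Laboratories get conflicting replacement rates in coleoids, so anyone attempting it should check different species sets and ancestral editing rules.

Your column, however, reports only whether a residue occurred in an ancestor, and reconstruction answers that directly.

Go ahead and infer ancestral amino acids by maximum likelihood from the genomically encoded proteins. State which nodes you examine, and translate each cuttlefish codon with A and with G. Enter "yes" where the edited residue matches one of those ancestors, "no" where it confidently matches none, and "uncertain" where the alignment or reconstruction is poor. Report the edited residue's posterior probability at each node as the score, and flag entries that change under another plausible tree.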